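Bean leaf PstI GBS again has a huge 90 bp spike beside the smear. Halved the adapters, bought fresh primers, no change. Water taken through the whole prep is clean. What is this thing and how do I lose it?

It is probably an off-target product from bean mitochondrial DNA, apparently from partial annealing of the Illumina primers. The clean blank and unchanged spike argue against dimers. If your adapters and primers add the usual 120 to 130 bp, it is too short for a complete library molecule, which favors mispriming.

To rescue this library, do a 0.8x bead cleanup, twice if needed, or gel-select 200 to 500 bp. Recheck the trace and sequence if it is clean.

Next time, resuspend ground leaf in buffer with 0.5% Triton X-100 to lyse organelles, spin at 200 g for 10 minutes and extract only the nuclear pellet. With full-length primers, run about 24 two-step cycles of 95°C and 72°C, 20 seconds each, to destabilize partial matches. Check the trace before size selection.

If it persists, run a no-ligase control and an unamplified aliquot. A spike that needs PCR but not ligase means mispriming, so compare mitochondrial, chloroplast and nuclear templates. If it needs ligase, bead-clean before PCR. If it precedes PCR, suspect leftover RNA and try RNase A.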